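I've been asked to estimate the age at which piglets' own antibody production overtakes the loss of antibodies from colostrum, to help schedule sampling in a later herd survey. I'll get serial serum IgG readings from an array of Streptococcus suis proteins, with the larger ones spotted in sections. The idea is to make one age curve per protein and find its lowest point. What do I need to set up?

I can only locate a trough if my score preserves it. If I take the brightest section and that section stays high at all ages, the others could fall and recover underneath it without affecting my curve. I'd be choosing a sampling age from noise. Averaging isn't a dependable rescue, because steady sections make the dip shallower, possibly too shallow to place.

I know this masking occurs with pneumococcal ZmpB in heavily colonised babies. It isn't established in pigs, so I need to look. My first output will be normalised log signal against age for every section, grouped by protein. Merely listing which section wins at each age won't help, as the winner may never change.

For sections that dip and recover together, either the maximum or the mean will serve. If only one responds, I'll use that one. Where the brightest stays level over moving sections, I'll report it separately as having no clear trough, and base the sampling age on the sections that actually turn.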